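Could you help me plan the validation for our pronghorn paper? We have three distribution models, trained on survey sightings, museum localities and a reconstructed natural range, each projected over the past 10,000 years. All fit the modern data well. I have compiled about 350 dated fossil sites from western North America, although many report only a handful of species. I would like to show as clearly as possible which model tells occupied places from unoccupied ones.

The usual move is to discard species-poor sites and expect cleaner absences to raise the scores. Its flaw is that the remaining sites may represent different places. Rich sites, including those without pronghorn, can be concentrated where the models predict presence. You then shed correctly predicted absences together with missed presences, so specificity and AUC can decline as sensitivity and precision increase. The true skill statistic (TSS) declines whenever specificity loses more than sensitivity gains. I would therefore use filtering to test whether your comparison holds.

First, verify that the reconstructed range is independent of your fossils. Choose thresholds from modern data and leave them alone. Assign every fossil to all time slices its age range touches.

Second, split the absences into rich and poor sites and find the proportion of each predicted suitable. If it is greater for rich sites, filtering will reduce specificity. Repeat for presences, where a greater proportion means increased sensitivity. The expected directions rest on little evidence, and specificity could still improve if richness is unrelated to suitability.

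Third, begin with all sites and add one species at a time to the required minimum, ending around five to ten, or sooner if either class thins out. Record class counts and prevalence throughout.

Fourth, obtain true positives (TP), false positives (FP), false negatives (FN) and true negatives (TN) at each step.

- Sensitivity is TP/(TP+FN), and specificity is TN/(TN+FP).
- TSS is their sum minus one.
- Precision is TP/(TP+FP).
- Sørensen is 2TP/(2TP+FP+FN).
- F2 is 5TP/(5TP+FP+4FN).

Fifth, order the models at each minimum and look for a consistent winner. Emphasise sensitivity, F2 and Sørensen because fossil absences stay uncertain, remembering that higher prevalence alone inflates the last two and precision.

Finally, make sure that the winner is not merely overpredicting. Examine its modern fit and fossil TSS and AUC, and compare it with predicting pronghorn at every site. Even unfiltered, fossil AUC may be only modestly above chance.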